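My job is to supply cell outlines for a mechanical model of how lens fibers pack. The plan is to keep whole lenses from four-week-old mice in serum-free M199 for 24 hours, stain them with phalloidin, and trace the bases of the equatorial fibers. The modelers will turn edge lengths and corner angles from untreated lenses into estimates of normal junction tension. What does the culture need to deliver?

Those tension estimates need normal outlines, and untreated does not mean normal here. After a day in plain serum-free medium, equatorial fibers lose their hexagonal bases and sprout extra protrusions. I would be handing over a culture artifact.

So I'll add 1 ng/mL FGF2 to M199 with 0.1% BSA, which keeps the youngest fibers near normal. More could bias the model too, since 5–25 ng/mL packs the tips more tightly. That rules out borrowing the roughly 100 ng/mL used on explants.

I'll stain freshly fixed lenses alongside and compare matching zones. Fibers still anchored at the fulcrum should have smooth hexagonal bases, with posterior lamellipodia beginning in those just detached. Even 1 ng/mL suppresses these normal protrusions, so outlines of the detached fibers should come from the fresh lenses.

If spikes remain among the cultured hexagons, my first attempt will be fresh FGF2 stock or a higher dose before I trace anything. If the anchored zone matches the fresh tissue, I'll trace it and send those outlines to the modelers.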